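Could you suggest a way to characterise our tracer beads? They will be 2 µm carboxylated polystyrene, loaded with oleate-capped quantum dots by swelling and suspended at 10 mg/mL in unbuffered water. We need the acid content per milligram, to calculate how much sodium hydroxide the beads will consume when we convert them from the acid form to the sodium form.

With acid groups coming from two materials, I first ask whether a combined signal will be credited to just one. That inflates the estimate, as when pelleted viral shell protein is all scored as particles, although some probably rides on membrane scraps.

Beads like yours pose that problem for anyone attaching molecules to them. The dots gather at the surface and probably block carboxyls, while their oleate apparently adds groups that only protons can reach. Titration then overstates coupling capacity.

But that error requires some of the counted groups to be useless for your purpose. You want base consumption, and every group that gives up a proton belongs in your answer, whichever material carries it.

Use ordinary conductometric titration. Wash the loaded beads, bring them to the acid form, and titrate a known mass with standardised sodium hydroxide. Divide the base consumed in the weak-acid region by the dry mass, and use that figure directly.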